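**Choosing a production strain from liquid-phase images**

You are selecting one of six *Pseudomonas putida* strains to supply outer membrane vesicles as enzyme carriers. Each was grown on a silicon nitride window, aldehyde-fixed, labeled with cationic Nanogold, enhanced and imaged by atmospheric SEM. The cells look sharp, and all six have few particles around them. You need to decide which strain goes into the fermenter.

Counterstain the membranes and recount before choosing. Gold alone leaves vesicles faint, so good producers can look ordinary.

In a fume hood, rinse with 0.15 M cacodylate containing 2 mM calcium chloride (pH 7.4). Apply these successively, washing with water after each: 2% osmium tetroxide with 1.5% potassium ferricyanide in that buffer (20 minutes), filtered 1% thiocarbohydrazide (20 minutes), 2% aqueous osmium tetroxide (30 minutes), 2% uranyl acetate (overnight, 4 °C) and 0.4% lead citrate (2 minutes).

Reimage in 10 mg/mL glucose alongside purified vesicles. Confirm total yield separately in supernatants.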